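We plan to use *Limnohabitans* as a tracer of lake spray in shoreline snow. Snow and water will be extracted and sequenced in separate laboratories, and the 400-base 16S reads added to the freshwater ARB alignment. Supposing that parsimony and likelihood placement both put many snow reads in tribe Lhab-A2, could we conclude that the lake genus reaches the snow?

Carryover from the water samples is the obvious worry, but your separate laboratories deal with that.

I am more concerned that both answers descend from one prepared reference. A flaw upstream of two tests passes into both. Cell biologists face this when timing protein export with cargoes freed from a tether by biotin: starvation possibly slows the release itself, so more cargoes on that tether cannot prove that transport is slow.

Your tether is the curated alignment with its labels. Lhab-A2 appears to combine true *Limnohabitans* with *Polaromonas* relatives found mostly in snow, ice and arctic streams. You could mistake snow residents for spray, so the label cannot support your conclusion.

Export references spanning the tribe, and add near-full-length cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and any other neighbours. Remove the gaps and realign everything, reads included, with MAFFT. Build trees at full length and trimmed to your region. If the tribe splits, see which part your reads join, and call them *Limnohabitans* only if that placement holds at both lengths.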